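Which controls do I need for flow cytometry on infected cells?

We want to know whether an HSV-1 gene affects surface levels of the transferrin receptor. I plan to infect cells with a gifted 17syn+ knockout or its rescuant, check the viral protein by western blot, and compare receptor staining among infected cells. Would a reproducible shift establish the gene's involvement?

Each cell's staining reflects infection by a whole viral genome, and a gifted knockout and rescuant can differ by around a dozen protein-altering mutations beyond the intended one. Your blot cannot exclude these, and any shift they caused would be reproducible too. Sequence both working stocks end to end, map the reads to the same reference, and check that they share essentially every near-fixed variant outside the knockout. Describe the shift with background mutations not excluded, and name the gene as its cause only after that check passes or independent, sequenced knockouts reproduce it.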